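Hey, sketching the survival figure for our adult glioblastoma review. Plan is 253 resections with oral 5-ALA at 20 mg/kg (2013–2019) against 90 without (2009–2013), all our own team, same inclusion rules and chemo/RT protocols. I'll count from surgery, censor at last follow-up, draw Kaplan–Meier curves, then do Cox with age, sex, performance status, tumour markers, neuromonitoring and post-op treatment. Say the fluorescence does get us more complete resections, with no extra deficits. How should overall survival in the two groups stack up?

Overall survival responds to everything that affects time to death, including residual tumour, fitness, tumour biology and later treatment. More complete resection without extra deficits should delay regrowth while keeping patients fit for chemoradiotherapy, although infiltrating cells remain.

The main rival explanation is era. If 5-ALA did nothing, the later group could still live longer through better performance status, more favourable markers, neuromonitoring or more completed treatment. However, the team, inclusion rules and protocols are shared, and the Cox model covers these variables. A benefit produced by them would shrink towards a hazard ratio of one on adjustment. Unrecorded drift could alter the size of the gap, but nothing described suggests enough to cancel or reverse it.

Adjusting for post-operative treatment could also hide some real benefit, or introduce bias because patients must survive to receive it. Showing the model with and without that term is a useful check.

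The 5-ALA curve should therefore lie above the control curve, with median survival longer by roughly a few months and an adjusted hazard ratio below one. Both curves will still fall steeply over the first two years. With 90 controls, a modest benefit may miss significance, and it should be reported as an association from a historical comparison.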